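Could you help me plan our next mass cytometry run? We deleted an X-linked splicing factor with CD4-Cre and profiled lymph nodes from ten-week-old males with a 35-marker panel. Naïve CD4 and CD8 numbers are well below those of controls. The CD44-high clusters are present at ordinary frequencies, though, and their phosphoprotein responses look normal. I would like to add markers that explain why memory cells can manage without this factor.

First find out whether those cells lack it. Rare cells that escape CD4-Cre can multiply in a depleted compartment and become CD44-high, even in young mice with ordinary cluster frequencies. Their signaling could look normal simply because their gene is intact. Extra memory markers will not identify them.

1. Mass cytometry destroys the sample, so reserve cells for fluorescence sorting. Collect naïve, CD62L−CD44+, and CD62L+CD44+ fractions from each of the CD4 and CD8 lineages, adding older males when available.
2. Test every fraction by genomic PCR for floxed and deleted alleles.
3. For mixed fractions, run qPCR on the floxed exon, normalized to an unaffected locus and to Cre-negative floxed male cells. Your males have one copy, so r = 2^(−ΔΔCt) directly estimates the undeleted share. Multiply each subset count by 1 − r to count mutants.
4. If you have a validated antibody against the factor, add it to the panel as a supporting check.

Undeleted clusters would mean that mutants were lost and replaced, giving no evidence that memory cells tolerate deletion. Pursue that idea only in clusters whose deletion you have confirmed.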